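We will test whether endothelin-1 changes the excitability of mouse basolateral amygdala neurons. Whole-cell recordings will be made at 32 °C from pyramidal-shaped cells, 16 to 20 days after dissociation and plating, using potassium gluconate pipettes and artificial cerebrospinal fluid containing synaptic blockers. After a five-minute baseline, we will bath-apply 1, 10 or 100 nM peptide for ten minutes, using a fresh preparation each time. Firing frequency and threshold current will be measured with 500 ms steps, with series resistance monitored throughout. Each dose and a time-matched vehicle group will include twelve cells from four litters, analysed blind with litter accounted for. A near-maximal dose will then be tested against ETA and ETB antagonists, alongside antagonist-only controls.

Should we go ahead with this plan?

The main difficulty with endothelin-1 is that it dissociates very slowly and can desensitize its receptors, so washout and cumulative dosing are hard to interpret. Your design relies on neither. I take a fresh preparation to mean a previously unexposed coverslip for each application, which removes the risk of recording a baseline from an already treated cell.

Fifteen minutes of whole-cell recording could shift firing through dialysis or deteriorating access, but the time-matched vehicle group and series resistance monitoring address both as sources of a false effect. Dialysis might also weaken a G-protein response. That would qualify a negative result, though I doubt it justifies the lower yield of perforated patch before there is any sign of trouble. Similarly, some peptide may stick to the tubing at 1 nM, which would affect apparent potency more than your ability to detect a response at 100 nM.

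Cultures of this age probably contain astrocytes, which can respond strongly through ETB receptors, and synaptic blockers will not stop all signalling from glia. The antagonists will therefore identify the receptor subtype without locating it on the neuron. Your question is whether excitability changes, however, and an indirect change still answers it. Pyramidal shape is likewise an imperfect guide to identity in culture, but adequate for a claim about putative principal neurons. Twelve cells from four litters could miss a subtle effect, yet each cell supplies its own baseline, and accounting for litter limits the risk of one unusual culture driving the result.

I would go ahead as written. The controls already cover the likeliest ways of being misled, and the dose series should show whether there is an effect worth taking into the antagonist experiments.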